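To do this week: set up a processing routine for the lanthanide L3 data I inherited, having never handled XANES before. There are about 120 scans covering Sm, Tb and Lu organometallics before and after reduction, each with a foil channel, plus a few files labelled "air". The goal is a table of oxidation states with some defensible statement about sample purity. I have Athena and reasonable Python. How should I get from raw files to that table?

I'll work through one Sm pair in Athena, then script the rest with Larch, using a spreadsheet linking files to samples. For transmission, the sample is ln(I0/It) and the foil is ln(It/Iref). I'll identify each foil, set its first derivative peak to the tabulated edge, apply that shift to the sample, and merge repeats after rejecting scans showing progressive damage.

The edges are near 6716 eV (Sm), 7514 eV (Tb) and 9244 eV (Lu). I'll start normalization at 150 to 30 eV below the edge and 50 to 200 eV above, fixed for each element, then extract inflection and white line energies.

Sm(II) should sit 7 to 8 eV below Sm(III), so I can fit fractions from 20 eV below to 30 eV above the edge, given pure standards. Otherwise, two peaks plus arctangent steps give rougher estimates. Varying the normalization tests the uncertainty, typically 5 to 10 percentage points.

Reduced Tb and Lu usually gain a 5d electron and shift only about 1 and 2 eV respectively, so I'll also compare second derivatives, using the same grid and light smoothing. Their trivalent tris-cyclopentadienyl complexes have a shoulder, seen as an extra minimum about 2 to 3 eV below the white line maximum. If my precursor shows it reproducibly, its absence at comparable noise supports a mostly divalent product, while a weakened minimum indicates trivalent contamination. Other ligands need validation, and quoting purity needs known mixtures or optical, EPR or magnetic data.

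The "air" files are probably deliberately oxidized controls, which I'll confirm in the logbook. Their peaks should return to the trivalent position, though the shoulder may not reappear.

My table will list energy, shift from precursor, uncertainty, Tb or Lu shoulder, change in air, assignment and supporting evidence, with percentages for Sm only.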